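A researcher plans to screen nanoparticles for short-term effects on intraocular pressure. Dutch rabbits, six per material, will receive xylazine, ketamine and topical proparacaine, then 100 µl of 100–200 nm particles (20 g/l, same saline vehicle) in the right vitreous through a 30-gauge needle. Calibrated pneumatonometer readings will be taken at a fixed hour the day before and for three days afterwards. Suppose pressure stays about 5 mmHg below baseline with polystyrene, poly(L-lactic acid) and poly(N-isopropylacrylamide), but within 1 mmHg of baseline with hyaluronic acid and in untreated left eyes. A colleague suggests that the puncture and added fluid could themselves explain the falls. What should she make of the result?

Your untreated left eyes can't reveal an injection effect, but the hyaluronic acid eyes can. They received the same anaesthesia, puncture, volume and vehicle, and their pressure held. Besides, an extra 100 µl should raise pressure briefly, and a 30-gauge track usually seals quickly.

If that comparison were misleading, the hidden step would be hyaluronic acid masking a procedural fall, by plugging the track or impeding outflow. It would have to cancel about 5 mmHg almost exactly on three successive days, while the other three groups kept leaking or reacting to the needle. That is unlikely.

Further back, the preparations could carry endotoxin, surfactant or residual monomer, which could inflame the ciliary body and reduce aqueous production. Rabbit eyes are sensitive enough for this to be credible, and your controls wouldn't distinguish it from inflammation caused by the particles. It would still be an effect of the preparations, though, so it doesn't rescue the puncture explanation.

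I would conclude that the polystyrene, poly(L-lactic acid) and poly(N-isopropylacrylamide) preparations lower pressure over these three days, that hyaluronic acid has no appreciable effect, and that puncture and fluid don't explain the falls. Before attributing them to the polymers themselves, check endotoxin and look for inflammation by slit lamp.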